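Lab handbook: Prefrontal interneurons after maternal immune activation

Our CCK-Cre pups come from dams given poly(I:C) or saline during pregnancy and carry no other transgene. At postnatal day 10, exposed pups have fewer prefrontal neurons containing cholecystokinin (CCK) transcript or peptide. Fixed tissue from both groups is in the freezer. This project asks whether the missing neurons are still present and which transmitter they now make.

1. Stain both groups at the injection age for Cre protein with CCK peptide, and separately with CCK transcript. Recently silenced neurons can retain Cre, so CCK staining alone cannot show what a virus will label.

2. Divide Cre-positive, CCK-negative cells by all Cre-positive cells in each pup. A higher fraction after exposure, with stable Cre totals, indicates access without a reporter allele.

3. Inject a Cre-dependent herpes simplex reporter at that age and allow three days. Speed matters because retention time is unknown, and AAV usually takes weeks to peak.

4. Count every labeled neuron, then score CCK, GABA and VGLUT1. Rejecting CCK-negative cells as leak would discard the neurons we are looking for.

5. Inject Cre-negative littermates to measure actual leak. Check apoptosis and total neuron counts, because death also lowers CCK counts.

6. Divide the excess of labeled, CCK-negative cells over controls by labeling efficiency. A result below the regional fall in CCK-positive cells suggests that some escaped labeling.

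7. Repeat the Cre stain for each new age, because supporting evidence is sparse and neonatal. If Cre is gone, inject earlier or use a permanent lineage label.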